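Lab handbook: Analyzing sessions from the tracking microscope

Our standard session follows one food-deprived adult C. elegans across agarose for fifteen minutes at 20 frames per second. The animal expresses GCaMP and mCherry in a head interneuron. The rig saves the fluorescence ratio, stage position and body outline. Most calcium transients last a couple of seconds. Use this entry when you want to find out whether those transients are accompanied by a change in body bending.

Always measure undulation and turning separately. Their amplitudes tend to move in opposite directions, so total bending can stay level through a real change in gait. Signed means and phase tests can also overlook changes with no preferred side or phase.

1. Convert each outline to 24 signed inter-segment angles, θ. The signs preserve the shape of the wave.
2. Obtain eigenworms by principal component analysis of pooled wild-type frames containing both runs and turns. Reuse them for all strains and conditions so that amplitudes are comparable.
3. Calculate a₁ = θ·e₁ and a₂ = θ·e₂, then form u = a₁e₁ + a₂e₂ and r = θ − u. This is the essential step, because it puts the crawling wave in u and turning in the full residual r.
4. Save U = Σ|uᵢ|, T = Σ|rᵢ| and the total Σ|θᵢ|. Adding U and T does not generally give the total.
5. Verify that four components capture about 85% or more of the variance, that u travels along the body at a frequency tracking speed, and that T increases with path curvature. Repeat this for swimming or severely abnormal gaits, which the basis may fit poorly.
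6. Review the video wherever T is large, because faulty midlines also end up in the residual.
7. Set reversals and pauses aside for separate analysis, since their calcium signals could dominate.
8. Align forward-crawling data on calcium peaks and average each measure. Begin with comparison windows of one to two seconds and match them to transient length. Do this even when overall correlations are tiny, because whole recordings dilute brief effects.
9. Confirm across worms, against time-shifted traces and in GFP controls, to exclude chance and motion artifacts. Neural support for the method is limited to one cell.

Report opposing changes as a single shift in the kind of bending, without inferring motor command or sensory feedback. If both modes are flat, report that.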